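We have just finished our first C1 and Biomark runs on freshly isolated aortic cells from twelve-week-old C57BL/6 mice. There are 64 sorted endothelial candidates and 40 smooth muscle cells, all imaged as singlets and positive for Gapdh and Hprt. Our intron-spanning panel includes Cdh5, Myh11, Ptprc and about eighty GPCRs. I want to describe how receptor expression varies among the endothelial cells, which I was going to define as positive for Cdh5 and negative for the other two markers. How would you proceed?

Exclude Ptprc-positive cells as planned, but requiring negative Myh11 could cost you all 64 candidates, since aortic endothelium can be uniformly weakly positive. Graph Myh11 in both populations first. If that pattern appears, average their median Cts for a starting cutoff, and use it only if it sits in an obvious gap. Retain Cdh5-positive cells that amplify later or never, and label any overlap ambiguous. Back up those calls with Gpr116 and Eltd1, which should generally be on, and Lgr6 and Mrgprf, which should be low or off. Finally, see whether your receptor findings survive shifting the cutoff a cycle or two.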